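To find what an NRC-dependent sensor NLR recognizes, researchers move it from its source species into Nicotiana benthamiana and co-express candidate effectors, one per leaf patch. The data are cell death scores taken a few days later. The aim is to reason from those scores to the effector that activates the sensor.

Most people would screen wild-type leaves, weakening the promoter if everything died. But death reports helper activation, which has two possible sources here: effector recognition, or the foreign sensor triggering resident NRCs unaided. The second masks the first and can persist at lower expression.

It follows that when the sensor alone kills wild type but spares nrc2/3/4 plants, you should use the knockout. That also removes signalling, so supply a donor-species NRC. Because it too might misfire, verify that it stays quiet with the sensor and works with a known pair. Then co-deliver sensor, helper and each effector.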